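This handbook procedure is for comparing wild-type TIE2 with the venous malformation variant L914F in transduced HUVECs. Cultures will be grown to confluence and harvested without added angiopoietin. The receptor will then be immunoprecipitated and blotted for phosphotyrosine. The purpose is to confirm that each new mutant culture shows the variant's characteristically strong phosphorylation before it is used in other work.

The standard blot suits this job. Junctional imaging is needed when a weak band might get a ligand labeled inactive, as with mouse Angpt4, which activates junctional TIE2 despite blotting low. Here no ligand is being judged, and the mutant's phosphorylation is readily seen on a blot.

1. Grow wild-type and mutant cultures side by side, because overexpressed wild-type TIE2 can have some basal phosphorylation of its own.
2. Lyse on ice with protease inhibitors and sodium orthovanadate, so that the receptor and its phosphates survive.
3. Immunoprecipitate TIE2 from equal amounts of protein, to separate it from other phosphorylated proteins.
4. Probe for phosphotyrosine and total TIE2 at unsaturated exposures, since a strong mutant band easily exceeds the linear range.
5. Divide phosphotyrosine by total TIE2, so that higher expression is not mistaken for greater activation.

If the mutant's ratio is clearly above wild type in independent harvests, approve the culture on the blot alone.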